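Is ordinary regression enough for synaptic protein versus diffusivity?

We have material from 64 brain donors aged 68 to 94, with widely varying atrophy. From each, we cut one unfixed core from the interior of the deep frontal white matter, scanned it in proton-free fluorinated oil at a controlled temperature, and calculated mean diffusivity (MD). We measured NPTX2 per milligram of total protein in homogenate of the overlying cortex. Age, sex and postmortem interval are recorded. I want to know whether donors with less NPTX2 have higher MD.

Most people would start by regressing MD on NPTX2 with the recorded covariates, and that is the right approach here.

There is a similar analysis in which it falls short. When protein is measured in cerebrospinal fluid and MD in a living older person, large ventricles may dilute the protein while also adding fast-diffusing fluid to white matter voxels. Low protein then accompanies high MD without any necessary link in the tissue, and each protein's model needs refitting with ventricular volume corrected for head size.

Your measurements both come from excised tissue. NPTX2 is expressed against tissue protein, so the volume of cerebrospinal fluid never enters its denominator. The core sits in oil that gives no proton signal, with no ventricle beside it. Neither route exists, and you need no ventricular term to guard against them.

Go ahead as follows:

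1. Average MD within each core, leaving out cut edges and visibly damaged tissue, so that every donor contributes one value.
2. Plot MD against NPTX2, looking for curvature and data entry errors.
3. Fit MD ~ NPTX2 + age + sex + postmortem interval. Include assay batch if you ran several.
4. Inspect the residuals, and check that no single donor determines the slope.
5. Report the NPTX2 coefficient with its 95% confidence interval. If you later test more proteins or regions, correct for multiple comparisons.

A negative slope with an interval excluding zero supports the reading you propose: donors with less cortical NPTX2 have higher diffusivity in the underlying white matter. As with any observational result, it does not show which change came first or whether one disease process drove both. Diffusivity also changes after death, so avoid comparing your absolute values directly with those from living people.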